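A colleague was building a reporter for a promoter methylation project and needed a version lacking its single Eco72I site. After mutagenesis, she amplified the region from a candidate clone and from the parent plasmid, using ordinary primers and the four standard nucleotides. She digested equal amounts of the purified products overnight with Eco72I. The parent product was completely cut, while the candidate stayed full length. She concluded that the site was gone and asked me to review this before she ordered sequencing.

Her reading is sound. Eco72I digests need extra calibration when the site may be methylated, because methylation on one strand gives only partial protection and methylation on both gives nearly complete protection. Her substrates, however, are PCR products made with standard nucleotides, so they are effectively unmethylated whatever the templates carried. The complete digestion of the parent shows that the enzyme worked under her conditions. She can score the candidate as having lost the site and send it for sequencing to confirm the exact change. No methylated controls are needed.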